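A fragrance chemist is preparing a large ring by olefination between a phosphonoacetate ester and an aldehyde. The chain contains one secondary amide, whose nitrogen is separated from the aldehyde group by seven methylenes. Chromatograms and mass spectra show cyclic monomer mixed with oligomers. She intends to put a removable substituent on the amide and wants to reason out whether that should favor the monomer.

Closure rate is roughly the fraction of folded chains multiplied by their rate of reaction once folded. Adding 2,4-dimethoxybenzyl can raise the first factor. On a nitrogen attached to the aldehyde's α-carbon, it probably cuts the second enough to prevent closure, which is why lysine-derived twelve-membered lactams should carry it on the distant ε-nitrogen.

Here, seven methylenes keep the group away from the aldehyde, so that penalty drops out. She should proceed, introducing it by reductive amination before forming the amide, and check the gain in a small, dilute cyclization against unsubstituted material.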